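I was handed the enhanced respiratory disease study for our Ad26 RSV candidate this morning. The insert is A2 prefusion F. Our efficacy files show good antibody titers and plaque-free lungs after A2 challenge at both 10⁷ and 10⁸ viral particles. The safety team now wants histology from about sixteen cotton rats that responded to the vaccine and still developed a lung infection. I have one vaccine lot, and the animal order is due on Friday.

The natural first move is to keep A2, dilute the vaccine and raise the inoculum to 10⁶ pfu. That would waste the order. Matched protection is close to all-or-none, so I would get protected responders and infected nonresponders, with hardly anything between. The extra inoculum also tends to increase alveolitis, including in controls.

I need a mismatched strain and marginal vaccination together. I will use RSV B Wash 18537 at the ordinary 10⁵ pfu and put most animals at 2×10⁵ to 6×10⁵ particles, weighted toward the low end. Simply swapping strains at our present doses would fail, because cross-protection is nearly complete from 10⁶ particles upward.

That window rests on one vaccine and one B strain, so Friday's order should be for a pilot. I will space doses two- to threefold apart and look for about three quarters seroconversion. Main group size is then sixteen divided by the fraction that are both seropositive and infected. If that were a third, I would need 48, plus spares.

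I will bleed just before challenge, challenge seven weeks after vaccination, and take lungs five days later for plaques and histology. Either binding or neutralizing antibodies will count as a response. A fully protective dose group stays in, because pathology can be enhanced without culturable virus.

My controls will be formalin-inactivated vaccine, mock vaccination and prior infection. The first must give significantly more alveolitis than the other two. Then I will compare all three with each of my subgroups: seronegative infected, seropositive infected and seropositive protected. Pooling could bury a small rise in the middle subgroup.

If the team insists on an A2 arm, I will add lung NS1 RT-qPCR normalized to beta-actin, with positivity above the mock-challenged geometric mean plus ten standard deviations. I will check it against nasal titers and report it separately, since RNA does not prove infectious virus. The report must also say that rodents cannot rule out risk in infants.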